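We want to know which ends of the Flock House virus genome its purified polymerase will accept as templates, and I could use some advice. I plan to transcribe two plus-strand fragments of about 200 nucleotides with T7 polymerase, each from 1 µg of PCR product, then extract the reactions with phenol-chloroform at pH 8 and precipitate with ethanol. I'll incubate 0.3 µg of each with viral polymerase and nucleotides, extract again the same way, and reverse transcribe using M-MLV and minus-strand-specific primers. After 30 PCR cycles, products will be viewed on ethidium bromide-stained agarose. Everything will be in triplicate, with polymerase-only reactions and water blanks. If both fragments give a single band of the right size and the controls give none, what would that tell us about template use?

I'm asking first what makes strand-specific RT-PCR specific. It assumes that the only amplifiable material is cDNA made from the chosen RNA strand. These samples begin with double-stranded PCR product carrying both primer sites, and I see no step that removes it. Phenol-chloroform at pH 8 leaves DNA in the aqueous phase, and ethanol precipitates it with the RNA, both times.

Could enough survive to matter? If transcription yields roughly 30 to 100 µg of RNA from 1 µg of DNA, each 0.3 µg portion carries about 3 to 10 ng of DNA. That is upwards of ten billion copies, and 30 cycles would give a strong band from a tiny fraction of it. The polymerase-only reactions and water blanks never receive the template, so they would stay clean.

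The method also assumes that the input contains no minus strand and that only my primer starts cDNA synthesis. T7 polymerase can make complementary by-products, and abundant plus-strand RNA can self-prime during reverse transcription. These are smaller sources than the DNA, but either could still give a band once it is gone.

So I'd expect the right-sized band from both fragments even with no viral polymerase, and that result would tell us nothing about template use. I'd treat the transcripts with DNase, purify them on a denaturing gel, and confirm that reactions without reverse transcriptase are blank. I'd then use a tagged RT primer, remove the excess, and amplify with a tag-specific primer. Each fragment needs its own control without viral polymerase, ideally also one with a catalytically inactive mutant. Only a signal requiring both active viral polymerase and reverse transcription would show that the fragment is copied. Detecting labelled nucleotide incorporation directly on a denaturing gel, with the template's 3′ end blocked, would be a cleaner alternative.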